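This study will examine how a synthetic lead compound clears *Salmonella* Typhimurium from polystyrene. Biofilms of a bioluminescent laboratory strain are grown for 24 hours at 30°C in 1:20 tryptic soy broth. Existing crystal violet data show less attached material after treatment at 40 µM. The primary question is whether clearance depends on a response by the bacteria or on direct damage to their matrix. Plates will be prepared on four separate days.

The usual first attempt would be to add about 0.1% sodium azide and see whether clearance continues. We will not rely on that dose, because silencing an established biofilm can take tens of times more. Cells that remained active could make a metabolism-dependent compound look like a matrix disruptor.

**Dose selection.** Established biofilms will receive medium alone or 0.5, 1, 2, 4, 6, 8 or 10% (w/v) azide in medium. Luminescence will be recorded overnight at 15-minute intervals. We will select the lowest concentration and shortest exposure giving background readings that last through the assay. Our planning value is 6% (0.60 g brought to 10 mL) for 2 hours. Evidence for it is limited, so the titration takes precedence.

**Safety.** Because these amounts are potentially lethal, weighing will take place in a fume hood, and plates will be washed before any acidic step.

**Treatment.** Pretreated wells will receive fresh liquid containing compound or vehicle, each with or without full-strength azide. The azide-free pair tests recovery. A companion plate will verify that the signal remains suppressed in the compound's presence.

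**Outcome.** Wells will be stained with crystal violet after 2 and 4 hours. For each day and azide condition, percent remaining will equal 100 × (compound − blank) / (matched vehicle − blank).

**Validity.** A run will count only if suppression holds and azide alone retains biomass relative to unexposed wells. Equimolar sodium chloride, 5.4% at the planning dose, will assess salt stress. Colony counts will assess survival, which renewed dispersal cannot guarantee for every cell.

**Interpretation.** Clearance that is blocked by azide and restored by its withdrawal will support a requirement for metabolism. Clearance during verified suppression will suggest independence from it. Failure in both arms will be declared inconclusive and will prompt viability and potency checks on unexposed biofilms. We will note that light only approximates ATP status and that chemical arrest may differ from natural dormancy.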